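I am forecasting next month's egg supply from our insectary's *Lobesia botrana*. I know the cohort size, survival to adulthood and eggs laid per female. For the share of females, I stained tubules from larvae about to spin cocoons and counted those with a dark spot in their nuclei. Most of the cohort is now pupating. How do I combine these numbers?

Expected eggs equal cohort size × female fraction × female survival × eggs per female. However, a larva enters your spot count only if it is female and its W body is visible. Your proportion thus estimates the female fraction multiplied by s, the chance of seeing that body, and the forecast shrinks by the same factor. In this moth, the body is plain in third instars but dwindles or disappears in large final-instar nuclei, so s is unknown. Sex a random sample of the pupae and use that fraction instead.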